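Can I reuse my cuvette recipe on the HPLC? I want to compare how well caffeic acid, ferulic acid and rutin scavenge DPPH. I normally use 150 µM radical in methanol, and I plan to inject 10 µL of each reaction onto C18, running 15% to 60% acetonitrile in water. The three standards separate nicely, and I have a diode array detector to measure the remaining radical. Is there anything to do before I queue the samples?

**Best answer:** Find out how much DPPH your gradient requires by injecting it alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM. Keep your 10 µL volume and exact program, and leave acid out.

A watery start reduces the radical to DPPH-H during separation. That could swallow all of your 150 µM, and it can wipe out even 1 mM.

For each injection, integrate the radical at 517 nm and DPPH-H at 330 nm. The latter elutes first and lacks the visible band. Graph radical area over DPPH-H area against concentration, and pick a concentration beyond where the curve levels, making sure the detector isn't saturated. I would expect to use about 2.5 mM, though support for that number is narrow and your curve overrules it.

If it holds, mix five volumes of 3 mM DPPH with one of 3 mM standard, substituting methanol for the control. Inhibition is 100 × (control area − sample area)/control area at 517 nm. Strong scavengers will remove most of the radical, so dilute them for dose–response curves.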